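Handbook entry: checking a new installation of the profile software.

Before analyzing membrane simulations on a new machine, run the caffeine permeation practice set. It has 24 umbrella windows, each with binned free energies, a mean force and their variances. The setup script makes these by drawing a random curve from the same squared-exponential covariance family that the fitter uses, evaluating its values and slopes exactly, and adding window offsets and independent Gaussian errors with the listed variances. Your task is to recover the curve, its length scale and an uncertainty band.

These data arise from a smooth random function, one constant per window, and errors of known size. Nothing else contributes to them.

Real trajectories also bring kernel mismatch, numerical error and unmodeled correlations. A Gaussian process with noise fixed at sampling variances can shorten its length scale to chase those residuals, so for trajectory data we infer one noise variance for values and one for forces. Here the generator and fitter share a model, and the listed variances are the entire noise. Use them as supplied.

1. Build the joint value and derivative covariance K from k = w² exp[−(x−x′)²/(2ℓ²)], because both kinds of observation describe one curve. Convert forces to slopes with the correct sign.
2. Set C = K + D, with the listed variances on the diagonal of D. Add tiny jitter to keep the factorization stable.
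3. Form P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each value's window and is zero for slopes. This removes the arbitrary offsets.
4. For observations y, add broad normal log priors on ln ℓ and ln w to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. This score rewards predicting each observation from the rest.
5. Sample those two parameters with four dispersed No-U-Turn chains, using 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200, since unconverged chains cannot test an installation.
6. Average the predicted curves. Add the covariance of their means to their average conditional covariance, so that the band includes parameter uncertainty.
7. Compare with the generating curve after aligning the additive constant. Occasional excursions outside the band are normal. If large misses persist across random seeds, check units, signs and the build, because the noise model is correct by construction.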